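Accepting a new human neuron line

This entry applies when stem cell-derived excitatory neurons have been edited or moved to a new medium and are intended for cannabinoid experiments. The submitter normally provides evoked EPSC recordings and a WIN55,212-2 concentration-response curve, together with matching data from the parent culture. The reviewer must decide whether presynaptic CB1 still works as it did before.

EPSC inhibition arises when activated receptors drive a pathway that saturates. WIN probably needs few receptors to saturate it, and its EC50 and maximum can both look normal when endocannabinoid signaling is almost lost.

1. Run 2-AG in both cultures, from about 0.1 to 10 µM or until it plateaus, because this is the ligand the synapse uses.
2. Run THC at 0.01–1 µM. Partial agonists need most of the receptors and reveal deficits early. Never accept a line without these first two steps.
3. Stimulate at 0.1 Hz, including for WIN, because higher rates blunt partial agonists.
4. Express inhibition as 100 × (1 − drug/baseline) and fit logistic curves, since either potency or maximum may change.
5. If 2-AG underperforms, repeat a submaximal dose with 1 µM JZL184 to check for faster breakdown.
6. Log weaker 2-AG and THC responses as reduced CB1 function, because these recordings do not count receptors.

Reports vary among laboratories, and human neurons may behave differently. Compare all three agonists again in an independent differentiation.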